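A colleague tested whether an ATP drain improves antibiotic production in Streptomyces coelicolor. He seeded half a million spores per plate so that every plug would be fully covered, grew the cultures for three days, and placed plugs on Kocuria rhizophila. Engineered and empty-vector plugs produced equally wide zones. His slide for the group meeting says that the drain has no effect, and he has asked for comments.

Wide zones from both strains can arise when crowding switches on antibiotic production, probably through early starvation. The control then does what the drain was meant to cause, so his conclusion is premature.

He should repeat the comparison at about 10³ viable spores per plate on equal agar volumes, looking for reproducible growth with small control zones. Because support is limited and not every lab sees this effect, he should check it with 10⁴ and 10⁵ spores as well. If the zones remain alike, LC-MS may still show unequal production.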